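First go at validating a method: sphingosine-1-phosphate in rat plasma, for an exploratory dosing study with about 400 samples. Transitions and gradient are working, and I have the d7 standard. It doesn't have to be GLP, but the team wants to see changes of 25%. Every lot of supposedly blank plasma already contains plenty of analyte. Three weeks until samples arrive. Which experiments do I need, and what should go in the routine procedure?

Three weeks is enough for a fit-for-purpose validation. S1P is endogenous, so calibrate in a surrogate matrix and use real plasma for QCs. I'd use 4% fatty-acid-free BSA in PBS, checked for background, with eight levels from about 25 to 5,000 nM. Start by precipitating 20 µL of plasma with 200 µL of methanol containing 50 nM d7.

In week one, establish parallelism. Compare the surrogate curve with standard additions in six plasma lots, aiming for slopes within 10 to 15%, and check plasma diluted with surrogate. If this fails, try charcoal-stripped plasma or standard addition in a pool. Also check recovery, unlabelled S1P in the d7, and carryover. S1P sticks to metal, so it may need a longer wash or an inert column.

In week two, run three batches on separate days, with five replicates each of the lowest standard, diluted plasma, native pool and spiked pool. Accept bias and CV within 15%, or 20% at the lowest standard, but aim for a CV below 10% to see 25% changes. Animal variation will probably matter more: with a total CV of 20%, you need roughly 12 rats per group.

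Use week three for four-hour bench stability, three freeze-thaw cycles, extract stability over your longest run, and a full-size rehearsal. Calibration slopes can drift over days even with a matching deuterated standard, particularly for sphingolipids. Your S1P assay may be stable, so check by plotting the rehearsal's slopes and QCs against injection time. Freeze storage QCs now, along with enough single-use aliquots for the study.

Agree on collection immediately, because platelets and red cells release enough S1P to swamp your effect. Specify EDTA, one bleeding route, prompt chilling and centrifugation within 30 minutes at 2,000 g for ten minutes. Respin the plasma at 10,000 g for five minutes, record haemolysis and store at -80 °C.

For routine work, plan six plates with treatments balanced and each animal's samples together. Each needs a curve, blanks, duplicate QCs at three levels and a pool every ten injections. Quantify samples and QCs against the acceptable curve nearest in injection time, since combining curves leaves any drift in the results, and check that the pool shows no trend or steps between plates. Require two-thirds of QCs, including half at each level, within 15%, and write down your repeat rules beforehand.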